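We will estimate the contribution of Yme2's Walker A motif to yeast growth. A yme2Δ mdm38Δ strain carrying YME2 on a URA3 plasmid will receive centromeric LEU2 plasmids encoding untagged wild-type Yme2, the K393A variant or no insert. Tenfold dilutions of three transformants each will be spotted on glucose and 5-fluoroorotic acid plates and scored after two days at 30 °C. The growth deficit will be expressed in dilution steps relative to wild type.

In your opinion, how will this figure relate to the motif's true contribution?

On 5-fluoroorotic acid, only cells that have lost the URA3 plasmid grow, leaving the LEU2 construct as their sole source of Yme2. Wild type and empty vector therefore define full and absent rescue, while the glucose plate checks the number of cells spotted.

One concern is that K393A could lower the amount of Yme2, so that missing protein would be counted as a requirement for the motif. This would probably take a substantial drop in abundance. Replacing the Walker A lysine with alanine removes a phosphate-contacting side chain in a loop, and such variants usually fold and accumulate while binding nucleotide poorly. The constructs also share a vector and have no tag to disturb them. Severe destabilization is therefore possible but not the likely outcome. A Yme2 immunoblot in a viable yme2Δ MDM38 background would confirm this if the variant fails to rescue.

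The other limitation is the scale. Only a fraction of the spotted cells will have lost the URA3 plasmid, which uses up part of the dilution range, although that fraction should be similar between constructs grown alike. Tenfold steps also resolve modest growth differences poorly, so these may appear only as smaller colonies. Neither feature should obscure a clear difference between rescue and failure to rescue.

The figure should be a fair, coarse estimate of the motif's contribution to growth in the mdm38Δ background, as probed by K393A, with no strong reason to expect inflation. Growth matching empty vector indicates that the motif is needed for rescue, intermediate growth indicates a partial contribution, and wild-type growth indicates that the lysine is largely dispensable at this resolution. If the variant gives no colonies, the deficit should be reported as at least that many steps.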